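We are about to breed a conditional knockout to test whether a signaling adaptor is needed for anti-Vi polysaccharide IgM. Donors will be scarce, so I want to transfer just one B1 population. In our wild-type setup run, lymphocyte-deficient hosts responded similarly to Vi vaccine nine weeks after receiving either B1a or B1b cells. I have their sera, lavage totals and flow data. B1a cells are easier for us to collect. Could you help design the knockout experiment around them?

Settle the donor population with your existing data before you breed. A B1a inoculum can give rise to a substantial CD5-negative compartment. If that compartment made the anti-Vi antibody, a knockout that merely altered its expansion could look like a defect in B1a signaling.

1. Reopen every host's file, define B1 cells without reference to CD5, and subdivide them using your CD5 controls.
2. Turn both frequencies among live cells into counts using that host's viable lavage total.
3. See whether the B1a hosts became mixed. The evidence for this is limited and laboratories disagree, so your own animals are the test.
4. Chart anti-Vi IgM against B1a, B1b and summed counts, examining each cohort separately. Cohort means and titers per total B cell cannot distinguish these explanations.

If antibody follows B1b counts best in both cohorts, make B1b your working choice. If the B1a grafts stayed CD5-positive and responded well, keep your plan. Either way, repeat the counts in knockout recipients. Any claim about where CD5-negative cells originated will need congenically marked donors.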